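A label that outlives a cell will go on vouching for it. I've been reading about this in PET, where injected cells carry a radioactive metal. Dead cells spill it, bone collects it, and the scan exaggerates how many cells settled there. Researchers give a binding drug to get the spilled metal excreted, and check blood readings against donor DNA.

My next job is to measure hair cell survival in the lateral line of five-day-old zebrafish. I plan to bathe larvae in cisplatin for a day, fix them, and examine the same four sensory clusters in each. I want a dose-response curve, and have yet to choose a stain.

I'd instinctively count phalloidin-stained bundles, but a sturdy bundle could be my leftover metal. In neonatal mouse cochlear explants, cisplatin can remove the cell body and leave the bundle, although gentamicin does this seldom enough for bundle counts to serve. If fish do the same, I'd underestimate toxicity. I don't know that they do.

I can't wash remnants away, so the independent measurement is the idea to borrow. I'll pilot phalloidin with a myosin VIIa antibody, in controls and across my doses, inspecting each plane beneath the bundles. Only bundles with bodies will count as intact cells. I'll record orphaned bundles and bundleless bodies separately, since the latter could reverse the error, and keep both stains unless each proves negligible.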